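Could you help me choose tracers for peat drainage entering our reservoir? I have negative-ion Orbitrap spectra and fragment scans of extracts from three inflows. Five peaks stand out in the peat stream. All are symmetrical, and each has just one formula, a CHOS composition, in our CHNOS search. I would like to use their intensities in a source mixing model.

Such peaks form when the instrument merges all ions within roughly m/R, mass divided by resolving power. Your tracers could therefore include P, Cl or F compounds, which a CHNOS search cannot reveal.

Before modelling, recalibrate and calculate all measured precursor-minus-fragment differences per window, keeping unassigned fragments. Match them, starting at ±0.2 mDa, to negative-ion reference losses including those elements. Where formula-contradicting losses recur above decoy levels, withhold that tracer and reassign it with more elements. This warning sign has had little validation, so seek confirmation at higher resolution.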